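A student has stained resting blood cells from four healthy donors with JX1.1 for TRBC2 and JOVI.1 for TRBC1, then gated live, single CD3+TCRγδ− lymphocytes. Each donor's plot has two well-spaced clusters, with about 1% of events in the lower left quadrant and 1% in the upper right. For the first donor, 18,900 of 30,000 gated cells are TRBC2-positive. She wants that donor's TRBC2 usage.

Nearly every healthy αβ T cell displays one of the two chains, and it is counted when its antibody lifts it above background. The measured TRBC2 fraction therefore equals the true fraction times the share detected. With a weak stain, as SAM.2 can give, the missed cells accumulate as double negatives. Reagents behave differently between laboratories, so check that quadrant in each run.

Here it holds only 1%, and the clusters are distinct, so detection is essentially complete. Count directly: 100 × 18,900 / 30,000 = 63% TRBC2+.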